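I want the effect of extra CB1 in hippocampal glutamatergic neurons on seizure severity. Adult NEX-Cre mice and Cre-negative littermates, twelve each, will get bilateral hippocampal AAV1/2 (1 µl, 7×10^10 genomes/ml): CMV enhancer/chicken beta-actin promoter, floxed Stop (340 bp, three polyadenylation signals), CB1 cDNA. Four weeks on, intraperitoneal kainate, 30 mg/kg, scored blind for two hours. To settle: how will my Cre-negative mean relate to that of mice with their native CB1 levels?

Without Cre, the Stop cassette stays in place, so transcripts end before the CB1 coding sequence. Could such a strong promoter read through only 340 bp? Termination depends on the polyadenylation signals rather than cassette length, and three in tandem should let very little through. The dose is also modest, at 7×10^7 genomes per injection. To shift seizure scores, leakage would have to add appreciably to a receptor already abundant in the hippocampus, and trace expression will not do that. Surgery and vector exposure are shared by both groups.

The Cre-negative mean should be essentially that of mice with native CB1 levels, making it a sound baseline for the overexpression effect.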